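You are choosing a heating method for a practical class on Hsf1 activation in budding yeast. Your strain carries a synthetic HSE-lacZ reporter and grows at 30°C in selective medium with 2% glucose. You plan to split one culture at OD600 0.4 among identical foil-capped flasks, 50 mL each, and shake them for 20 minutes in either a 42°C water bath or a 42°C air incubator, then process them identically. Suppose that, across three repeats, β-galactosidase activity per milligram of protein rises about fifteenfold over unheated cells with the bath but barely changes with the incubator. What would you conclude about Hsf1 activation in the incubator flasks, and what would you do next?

Our cells leave one culture at 30°C, so strain, medium and growth phase are the same on both sides. The first difference comes when heat has to cross the glass. In a shaking water bath, 50 mL should approach 42°C within a few minutes. Air delivers heat far more slowly. Liquid and flask together need roughly 300 joules per degree, and moving air might supply 0.2 to 0.4 watts per degree of difference, giving a time constant of around 12 to 25 minutes. The incubator culture could therefore spend much of its time in the low to middle thirties and finish near 37 to 40°C.

Hsf1 responds to the temperature the cells experience, and we only see that response after lacZ has been transcribed and translated and the enzyme assembled. Bath cells get most of the 20 minutes for this. Incubator cells might begin activating Hsf1 just before harvest, leaving transcripts that our enzyme assay never counts. Gradual warming may also give a weaker response than an abrupt shift, but these data cannot separate that from simply receiving less heat.

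Could we be losing the signal later? Lysis and assay are shared, and normalising to protein handles modest differences in growth or recovery. The fifteenfold rise shows that the reporter can yield active enzyme under the bath treatment. Evaporation under foil should be slight, and identical shaken flasks are unlikely to differ enough in aeration to explain the gap. Three repeats make a mishap unlikely, though each would reproduce the same warming lag.

We can conclude that the incubator produced little reporter, very probably because the cultures warmed too slowly, but not that Hsf1 stayed inactive. Let's use the shaking 42°C water bath for the class. Since the lag is inferred, we'll log the liquid temperature in a matching 50 mL dummy flask in each device for 20 minutes, to establish what the cells experienced.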